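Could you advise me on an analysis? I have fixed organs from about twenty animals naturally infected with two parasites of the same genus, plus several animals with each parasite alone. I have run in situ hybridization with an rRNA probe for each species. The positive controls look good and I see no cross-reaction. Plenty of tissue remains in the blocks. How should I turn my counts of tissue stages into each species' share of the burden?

First find out how much your two probes leave uncounted. Probes with clean controls can still overlook parasites in co-infections, and percentages of their sum conceal this.

1. Recut every block, since one animal cannot vouch for another. Stain consecutive sections with species probe one, a genus-wide probe, species probe two, and haematoxylin and eosin.

2. Measure tissue-stage densities in corresponding areas, calling them A, G and B respectively. Repeat some genus sections to gauge sampling scatter.

3. Use A/(A + B) only where the sum matches G within that scatter. If it is higher, investigate cross-hybridization or faint genus staining.

4. If it is lower, list 1 − (A + B)/G as unassigned. Species one's share lies between A/G and 1 − B/G. Call it predominant only if A/G clearly exceeds half.

5. In your single infections, estimate sensitivity as species density over genus density. Divide by these sensitivities only if they are stable and the corrected sum matches G.

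The calculations lack formal validation, and a third species or uneven genus detection would break the bounds. Wherever the genus section is missing, report detection only.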